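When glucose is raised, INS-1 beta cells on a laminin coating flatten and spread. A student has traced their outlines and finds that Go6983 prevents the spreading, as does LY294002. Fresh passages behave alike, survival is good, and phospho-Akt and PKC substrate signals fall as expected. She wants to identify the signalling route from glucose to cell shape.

An inhibitor hit arises whenever a drug disables anything the response needs. Two hits therefore need only one common target, and Go6983 and LY294002 both reportedly affect L-type calcium channels, which beta cells possess. Their kinases would still be inhibited, so blots, survival and repetition cannot distinguish the explanations. Different perturbations can. Try a PKC pseudosubstrate and regularly renewed wortmannin, confirming that both work. Apply activators alone to assess sufficiency, and titrate nifedipine and diltiazem separately. If only the channel blockers reproduce the inhibition, leave both kinases unassigned and test the channel by knockdown.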